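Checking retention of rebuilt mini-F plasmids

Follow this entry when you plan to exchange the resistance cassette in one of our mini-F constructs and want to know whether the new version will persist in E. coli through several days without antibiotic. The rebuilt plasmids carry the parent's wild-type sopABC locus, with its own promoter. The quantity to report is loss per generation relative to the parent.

1. Assay the plasmid as built. Supplying sopAB from a second plasmid is useful when grading SopB mutants, because those with poor ATPase stimulation look nearly normal at their native locus. These constructs make wild-type Sop proteins, so there is no weakened allele to uncover, and their own loss rate answers the question.
2. Grow three cultures each of the new construct and its parent with selection, so that nearly all cells begin with a plasmid.
3. Dilute into the antibiotic-free medium you intend to use, and record every later dilution. This lets plasmid-free cells survive and lets you count generations, g.
4. Plate on LB at the start and at intervals, then replica-plate onto the appropriate antibiotic. The resistant share of colonies is the retaining fraction, F.
5. Calculate loss per generation as 1 − (F_final/F_initial)^(1/g), which makes runs of different lengths comparable.
6. Read the result at face value. Enter both rates in the plasmid record, and put a construct that matches its parent into routine use.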